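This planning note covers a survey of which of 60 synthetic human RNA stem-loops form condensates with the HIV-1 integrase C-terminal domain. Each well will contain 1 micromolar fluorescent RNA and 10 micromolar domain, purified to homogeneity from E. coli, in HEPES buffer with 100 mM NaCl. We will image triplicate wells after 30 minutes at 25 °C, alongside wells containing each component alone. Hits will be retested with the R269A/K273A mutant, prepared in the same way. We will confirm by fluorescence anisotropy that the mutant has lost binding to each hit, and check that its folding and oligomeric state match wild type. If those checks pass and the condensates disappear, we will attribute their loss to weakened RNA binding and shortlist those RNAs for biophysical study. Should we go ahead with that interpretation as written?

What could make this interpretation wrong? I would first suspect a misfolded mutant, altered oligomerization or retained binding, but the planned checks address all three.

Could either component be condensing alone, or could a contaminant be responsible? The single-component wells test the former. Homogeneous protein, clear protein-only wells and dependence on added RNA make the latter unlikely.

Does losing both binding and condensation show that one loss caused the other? That depends on what else the mutant could have lost in these wells. In a cell, the same residues might serve other partners, but here there is only purified domain, synthetic RNA and buffer. The contacts that the substitutions could change are therefore those with the RNA and those with other copies of the domain.

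Could weaker contacts between domains overturn the reading? Matching oligomeric states would exclude a change in stable assemblies, though removing two positive charges might still alter transient contacts. Yet a hit condenses only when both components are present, so their association is needed, and anisotropy will show that this association is lost for each RNA. That is enough to explain the disappearance, whether or not transient contacts also change. The note claims neither that these residues do nothing else nor that recognition is sequence specific.

Would another experiment change the shortlist? I don't see how, since the same RNAs would still condense with wild type and fail with a folded mutant that no longer binds them.

So I would go ahead as written. Where the stated checks pass, I am confident in attributing the loss to weakened RNA binding under these conditions.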